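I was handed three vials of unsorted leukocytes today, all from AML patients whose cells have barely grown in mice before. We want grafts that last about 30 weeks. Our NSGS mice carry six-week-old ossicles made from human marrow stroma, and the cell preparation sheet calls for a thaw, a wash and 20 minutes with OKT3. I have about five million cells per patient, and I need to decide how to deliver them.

The obvious move is injecting the ossicles to avoid homing losses. But T cells can survive brief OKT3 treatment there, causing graft-versus-host disease before a slow leukemia establishes. Since OKT3 is my only T-cell control, I will inject intravenously, which seeds ossicles about as well, even without irradiation. I will use 1 µg per million cells, leave it unwashed, and give each mouse 0.4–1.0 million cells. The evidence is thin and other labs' results are mixed, so I will check weights regularly and stain blood monthly for human CD3 alongside myeloid markers.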